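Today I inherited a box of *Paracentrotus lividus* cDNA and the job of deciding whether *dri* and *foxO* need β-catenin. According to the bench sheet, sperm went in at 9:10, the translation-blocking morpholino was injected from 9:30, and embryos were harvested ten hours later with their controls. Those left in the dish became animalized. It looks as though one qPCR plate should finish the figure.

Those twenty minutes on the sheet change my plan. They allow enough β-catenin synthesis to activate skeletogenic genes at about control levels, and the morpholino spares that protein. Animalization would happen regardless. Flat *dri* and *foxO* readings from this box would therefore settle nothing. I need to inject fresh eggs before adding sperm, then compare them with controls and siblings injected at 20 minutes, using *foxA* to check the later knockdown. I expect both genes to disappear only after egg injection, which would show dependence that brief production satisfies.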